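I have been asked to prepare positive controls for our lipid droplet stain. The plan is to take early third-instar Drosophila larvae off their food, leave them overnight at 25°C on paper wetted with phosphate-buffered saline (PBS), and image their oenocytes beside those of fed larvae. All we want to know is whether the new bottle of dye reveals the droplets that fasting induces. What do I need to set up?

A hasty verdict would blame the dye for blank oenocytes when the larvae had carried food into the dish, or credit it for an oenocyte signal that really came from fat body. I need clean larvae and correctly identified cells.

Does the starvation medium need changing too? I remember that it matters for long adult fasts. At 29°C, females of one genotype, and possibly others, survive up to about ten days on 2% agar with the holidic diet's minerals and buffer, and less long on PBS medium. For that job I would choose the mineral agar, and I would assay triglyceride and glycogen near death before saying that the flies had run out of fuel.

But these are larvae, fasted for one night to make droplets appear. Larval oenocytes do accumulate droplets on PBS. I need no late samples and will not be interpreting deaths, so the ordinary procedure fits.

1. I will collect larvae from a timed egg lay, well before they wander, so that developmental stage does not muddy the comparison.

2. I will rinse off all food and put half on paper that is damp with PBS but not flooded. The rest go back on food at the same temperature.

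3. Next morning I will dissect live larvae from both groups, keeping the body wall with its oenocyte clusters, and fix them in formaldehyde.

4. I will wash and stain both sets together, avoiding solvents that extract lipid. One fasted preparation will stay unstained to show background fluorescence.

5. I will find the lateral clusters in the abdominal segments and image them at identical settings. Any attached fat body will give me a separate indication that the dye stains lipid.

The bottle passes if fasted oenocytes show clear droplets above the fed level. I will set up the egg lay today and starve the larvae on PBS.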